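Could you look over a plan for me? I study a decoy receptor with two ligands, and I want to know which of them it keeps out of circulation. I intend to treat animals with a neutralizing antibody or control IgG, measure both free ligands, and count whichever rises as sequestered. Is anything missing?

Yes, you need evidence that your antibody dislodges each ligand. One anti-FLT-1 antibody reduces VEGF-A signal on preloaded mouse FLT-1-Fc plates yet leaves PlGF-2 signal intact, though that PlGF-2 might just be stuck to the plate. An unchanged free level could therefore conceal a pool.

Preload receptor-Fc and Fc-only wells with each ligand. Keeping ligand present, add tissue-level antibody or isotype, then wash, read and subtract the Fc-only signal. Where most receptor-dependent signal disappears, proceed as planned. Elsewhere, try depleting the receptor or measuring complexes before excluding that ligand.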